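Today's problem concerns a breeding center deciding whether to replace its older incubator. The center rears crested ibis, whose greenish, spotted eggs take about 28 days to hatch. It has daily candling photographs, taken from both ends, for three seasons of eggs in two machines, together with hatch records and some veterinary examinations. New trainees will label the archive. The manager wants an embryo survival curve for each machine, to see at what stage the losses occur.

Those curves depend on the day you assign to each death. If trainees require visible vessels, they will tend to date deaths too early or mistake fertile eggs for infertile ones, because spotted shells can hide circulation. Blood rings may never show either. Base the labels on the air-cell boundary, which a living egg maintains and decomposition erases.

First, make a reference panel for each age from eggs whose status is known.

Second, and most importantly, teach one judgment. At the blunt end, does the bright space meet the dark interior along a sharp, smooth line? If so, label the image alive. If the transition is diffuse, label it not alive. Label bad photographs unreadable, and draw no conclusion from unseen vessels.

Third, take uncertain cases to the pointed-end image. A definite shadow edge and uniform darkness both argue for life. Mere size does not, since broken-down yolk casts a broad shadow too.

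Fourth, confirm from successful hatches when the boundary becomes trustworthy. Expect it to sharpen across Days 7–12, and never date a death from blur before then. Infertile eggs lack the line as well, so identify fertile ones by their expanding, clearly outlined shadow around Days 4–6.

Fifth, test the trainees blind on images outside the panel, because this cue has thin support and novices can miss up to about half of dead cases. Calculate each person's share of living and dead cases correctly labeled, then kappa between people. Compare features by logistic regression against true status, allowing for scorer and repeated images of each egg.

Now draw the curves for fertile eggs, placing each death between the last convincing live image and the first convincing dead one. Carry that interval into the analysis. If these labels are ever used on eggs still incubating, an experienced candler must confirm death before any is discarded.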